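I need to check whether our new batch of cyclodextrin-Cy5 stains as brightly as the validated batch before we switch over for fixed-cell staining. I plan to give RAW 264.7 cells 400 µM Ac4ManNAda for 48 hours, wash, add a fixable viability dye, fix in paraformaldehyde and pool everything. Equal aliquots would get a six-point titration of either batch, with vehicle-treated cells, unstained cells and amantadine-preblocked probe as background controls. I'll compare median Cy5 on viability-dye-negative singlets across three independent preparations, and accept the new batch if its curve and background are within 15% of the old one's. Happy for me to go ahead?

Incorporation of the adamantane sugar will vary between cells and between cultures, and that could easily look like a difference in probe brightness. Pooling the labelled cells after fixation and dividing them equally removes the problem, since both batches meet the same population within each preparation. Three independent preparations then show whether the comparison survives ordinary variation in labelling. Dead cells and clumps bind probe differently too, but you add the viability dye before fixation and gate on negative singlets, so they should not drive the medians.

The batches themselves could differ in dye loading, free Cy5 or the fraction of cyclodextrin able to bind. A single saturating concentration might conceal that, but six points should reveal a meaningful shift in the curve. RAW 264.7 cells can also bind cyanine dyes nonspecifically, so a stickier batch might appear equally bright while giving less true signal. Your vehicle-treated cells measure staining without the sugar, the amantadine block tests dependence on the cyclodextrin cavity, and unstained cells supply the autofluorescence baseline. Because background is part of the acceptance rule, a batch is unlikely to pass on stickiness.

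Fixation can change probe access and background, so agreement here would not necessarily carry over to live cells. Your intended use is fixed-cell staining, however, and the test matches it. Likewise, chemical analysis might find small differences between the lots, but it would not alter the decision if they stain alike across the working range. The validated batch is run alongside as the reference, and a 15% margin chosen in advance is a reasonable practical tolerance for replacing a staining reagent.

Yes, go ahead as written, and switch to the new batch if it meets your criterion.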